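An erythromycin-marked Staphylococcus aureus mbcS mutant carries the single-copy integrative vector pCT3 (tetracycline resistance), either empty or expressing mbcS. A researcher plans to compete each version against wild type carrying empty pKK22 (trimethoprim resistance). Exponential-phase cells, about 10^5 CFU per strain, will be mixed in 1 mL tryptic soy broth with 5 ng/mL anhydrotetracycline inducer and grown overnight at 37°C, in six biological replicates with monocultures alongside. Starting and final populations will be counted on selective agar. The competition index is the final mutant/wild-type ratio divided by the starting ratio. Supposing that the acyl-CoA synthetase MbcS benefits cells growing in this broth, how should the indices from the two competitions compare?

Growth from about 2 × 10^5 cells to a few billion takes roughly 14 generations, enough for a modest benefit from MbcS to shift the strain ratio. The same compounding applies to the costs of the vectors and markers, which differ between mutant and wild type. As a rough estimate, a 1–2% growth rate difference would move an index by 10–20%. However, both competitions use the same erythromycin-marked background, the same pCT3 backbone and the same pKK22 reference strain. These costs should therefore move both indices by a similar factor and leave their order intact.

Selective plating could also distort the counts. A constant difference in plating efficiency cancels when the final ratio is divided by the starting ratio, and any marker-related change in recovery from stationary phase should be shared by both competitions. Loss of a vector in antibiotic-free broth would hide cells, but pCT3 is integrated and pKK22 is designed for stable maintenance without selection. Half the wild-type cells would have to lose their plasmid to double an index, which is implausible in one overnight culture.

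Anhydrotetracycline can inhibit S. aureus as well as induce expression, but 5 ng/mL is roughly a hundredfold or more below inhibitory concentrations. It is unlikely to favor the tetracycline-resistant strain appreciably, and it is present in both mixtures. The selective antibiotics act only on the plates, after the competition has ended.

If MbcS benefits growth in this broth, the empty-vector mutant should give an index below 1, and the mutant expressing mbcS should give a higher index, approaching 1 if complementation is complete. Small marker costs or non-native expression could leave the complemented value somewhat above or below 1. The increase over the empty-vector index is the result attributable to mbcS, and it may be evident even when the monocultures reach similar final densities.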